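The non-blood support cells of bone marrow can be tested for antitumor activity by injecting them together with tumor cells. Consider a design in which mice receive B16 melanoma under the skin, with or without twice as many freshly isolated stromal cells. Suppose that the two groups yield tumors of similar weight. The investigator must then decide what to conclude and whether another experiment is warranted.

Calling the cells inactive would mistake a result at one dose for a property of the cells. In this model, two stromal cells per tumor cell give growth similar to controls, and equal numbers suppress it slightly, yet one per ten reduces it. Repeating the experiment with extra stroma therefore moves away from the working dose.

The reason for the fading is unknown. Subpopulations in the preparation may offset one another at high doses, or a larger injected mass may help the tumor engraft. The next step is the same in either case: hold the tumor dose constant and reduce the stroma. A working mixture is 10⁵ fresh cells from CD45-depleted marrow with 10⁶ melanoma cells, and it gives smaller tumors without abolishing them.

Laboratories do not all obtain the same result, so the repeat should test the pattern. Inject a single preparation at ratios of 0.1 and 2, include tumor-only mice, and weigh the tumors after about two weeks. If the 0.1 group has smaller tumors than both others, adopt that ratio for subsequent work.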